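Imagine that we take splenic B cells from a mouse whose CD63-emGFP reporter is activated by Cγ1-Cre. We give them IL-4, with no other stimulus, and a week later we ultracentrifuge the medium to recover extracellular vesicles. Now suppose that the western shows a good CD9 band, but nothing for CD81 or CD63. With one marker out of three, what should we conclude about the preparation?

Many of you will vote to discard it, but this is the expected pattern. With IL-4 alone, these cultures reliably show CD9 and do not reliably show the other two. Give the same cells LPS along with IL-4 and all three are strong. The two empty lanes are no grounds for rejection.

Why the difference? Better induction of the reporter is probably part of the story for CD63. Beyond that, the stimulus might alter vesicle formation or sorting. Or there might be few vesicles with IL-4 alone, and the CD9 might reflect a sensitive antibody, serum or debris. So our one band needs a comparison before we trust it.

Here is how you get one. Set up cells in 10 ng/mL IL-4, cells in the same IL-4 with 3 µg/mL LPS, and medium with no cells at all. Use 10% exosome-depleted serum throughout, and incubate them together for seven days. Clear each medium and spin it at 118,000 × g for 70 minutes at 4 °C.

Next, load 10 µg of vesicle protein per lane, without reducing agent. For the blank, load the pellet from as much medium as went into the IL-4-only lane. Probe for CD9, using Cell Signaling 98327S at 1:1000, and for CD81 and CD63.

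Look at the LPS plus IL-4 lane first. If a marker is absent even there, check its antibody, and for CD63 ask whether the cells really carry the reporter. Then compare the IL-4-only lane with the blank. Equal CD9 tells you that this marker cannot qualify the preparation. Clearly greater CD9 supports it, though debris is not excluded. Should CD81 or CD63 exceed the blank, you have another usable marker.

For our imagined pellet, then, run the blank, and keep the preparation if CD9 stands clearly above it.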